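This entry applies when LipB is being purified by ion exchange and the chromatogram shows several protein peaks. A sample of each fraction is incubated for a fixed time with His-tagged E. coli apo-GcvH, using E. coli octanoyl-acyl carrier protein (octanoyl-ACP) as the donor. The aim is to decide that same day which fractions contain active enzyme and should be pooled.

Run the reactions on 12% SDS-PAGE and pool the fractions that produce a band just below apo-GcvH. Although octanoylation adds only 126 Da, it visibly speeds up this small acidic protein, whose mobility is poorly predicted by mass.

1. Add SDS loading buffer to 1× final, because this stops every reaction at its intended time.
2. Check that mixed apo and octanoylated GcvH give two bands, since load and run length affect the separation. Expect a 12% native gel to be less clear.
3. Include apo and no-enzyme lanes, because the ladder cannot reliably identify either form.
4. Include a donor-only lane, because ACP runs near 18 kDa, about twice its true mass, and can be mistaken for GcvH.
5. Run candidate fractions alone as well, so that a contaminant is not scored as product.
6. Compare lower / (upper + lower) for the GcvH bands, which allows for uneven loading. Treat this as qualitative unless it is calibrated with known mixtures.
7. Confirm the pooled enzyme's product by intact mass, because migration alone does not prove identity.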